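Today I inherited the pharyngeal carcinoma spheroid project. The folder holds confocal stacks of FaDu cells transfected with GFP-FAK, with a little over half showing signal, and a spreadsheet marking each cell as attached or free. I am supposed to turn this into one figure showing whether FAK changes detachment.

These counts arise from cells that took up plasmid unevenly and then grew pressed together, so even nonfluorescent cells were exposed to FAK expressers. If they do most of the leaving, using them as my baseline could make increased detachment look like suppression. I need matched GFP-only spheroids grown separately. My figure will show the detached fraction in FAK spheroids minus that in controls, overall first, then negative against negative and positive against positive. Plasmid loss could mimic a neighbor response, so that interpretation must wait until I score labeled, never-transfected cells mixed in.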